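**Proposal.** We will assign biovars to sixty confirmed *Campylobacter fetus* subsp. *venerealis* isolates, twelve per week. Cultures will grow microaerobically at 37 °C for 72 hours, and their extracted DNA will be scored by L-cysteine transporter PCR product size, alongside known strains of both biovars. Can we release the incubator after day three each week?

**Review.** A single stopping time for varied isolates made me pause, since slow responders can be mistaken for nonresponders. Certain heme-binding proteins, for instance, seem not to bind if scanned hours before their signal develops. With these bacteria, lead acetate strips miss about a fifth of intermedius isolates at 72 hours, so negatives need a five-day reading and, if unchanged, PCR.

That error requires a verdict based on activity that has yet to appear. Here the verdict comes from a gene, whose length is the same however slowly the cells make H₂S. Each biovar also gives its own band, so a blank lane cannot pass for venerealis.

The schedule is sound. Harvest at 72 hours, release the incubator, and score 714 bp as intermedius and 310 bp as venerealis.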